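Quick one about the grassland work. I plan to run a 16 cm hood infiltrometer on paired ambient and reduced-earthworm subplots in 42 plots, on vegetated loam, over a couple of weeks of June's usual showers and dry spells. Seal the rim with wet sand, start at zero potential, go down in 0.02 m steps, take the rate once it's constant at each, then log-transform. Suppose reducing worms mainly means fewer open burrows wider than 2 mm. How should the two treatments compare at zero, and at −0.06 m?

I start from what the hood measures, which is flow through whichever pores stay water-filled at the imposed potential. At zero that includes open burrows, and because flow rises steeply with radius, a few can carry much of the total. By capillarity, a 2 mm pore empties at about −0.015 m, and at −0.06 m only pores narrower than roughly 0.5 mm conduct.

Could June's changing soil wetness mimic or hide a burrow effect? Dry soil draws water faster at first, but starting at saturation and waiting for a constant rate removes most of that. Paired subplots also share their weather, so if I measure each pair on the same day, the remainder should add scatter with little treatment bias. Shrinkage cracks could imitate burrows, but are unlikely to dominate in vegetated loam receiving showers. If burrow numbers were unchanged, I would see matching curves throughout.

So I expect the reduced-earthworm subplots to infiltrate more slowly at zero, and the treatments to be about equal at −0.06 m, with most of the gap already gone by −0.02 m. On the log scale, that is a treatment-by-potential interaction, with the ambient subplots falling more steeply over the first step.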